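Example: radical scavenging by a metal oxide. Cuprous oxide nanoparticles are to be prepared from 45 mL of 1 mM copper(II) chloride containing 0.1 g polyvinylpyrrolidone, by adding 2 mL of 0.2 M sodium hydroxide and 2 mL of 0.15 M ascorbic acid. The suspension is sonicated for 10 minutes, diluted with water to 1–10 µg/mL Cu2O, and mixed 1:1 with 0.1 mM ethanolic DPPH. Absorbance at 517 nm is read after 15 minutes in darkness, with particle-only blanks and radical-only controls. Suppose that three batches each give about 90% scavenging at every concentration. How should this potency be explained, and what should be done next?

DPPH loses its purple colour when it accepts an electron or hydrogen atom from any suitable donor. Ascorbic acid does this rapidly, with each molecule reducing two DPPH radicals. Because these particles are never washed, leftover reductant from the synthesis enters the assay with them.

The preparation contains 0.045 mmol of copper(II) and 0.30 mmol of ascorbic acid. Reduction to copper(I) uses only about 0.023 mmol, leaving up to 0.28 mmol in 49 mL, or roughly 5.7 mM. The maximum Cu2O yield is about 3.2 mg, or 66 µg/mL. Dilution to 1 µg/mL therefore still leaves roughly 85 µM ascorbate, while only 50 µM is needed to reduce an equal volume of 0.1 mM DPPH. Even with some loss to air, there can be enough to bleach it at the lowest dose. By comparison, 1 µg/mL Cu2O supplies only about 14 µM of one-electron copper(I) donor.

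The flat 90% response is thus best explained by residual ascorbate saturating the assay, with the remaining absorbance largely due to the yellow reduced product. It establishes no potency for the particles. Particle-only blanks correct only for colour and scattering, and all three batches share the same carryover.

Next, centrifuge and wash the particles until the wash no longer bleaches DPPH, resuspend them, measure their copper content and repeat the dilution series. Test the original particle-free supernatant at matching dilutions alongside. It should reproduce most of the activity, and only what remains with the washed particles can be credited to them.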